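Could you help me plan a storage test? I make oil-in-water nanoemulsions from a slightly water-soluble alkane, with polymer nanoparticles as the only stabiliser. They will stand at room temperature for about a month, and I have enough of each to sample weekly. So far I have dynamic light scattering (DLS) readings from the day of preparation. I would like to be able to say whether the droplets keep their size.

The usual approach is to track the DLS z-average and call a flat line stable, but that number can hold steady while such emulsions coarsen. Build your test around the whole size distribution instead. Measure replicates now and weekly by analytical centrifugation, which sorts droplets by size before detecting them. Overlay the volume-weighted curves and look first for widening, then for a coarse tail, a second population or a larger mean. Count changes that exceed replicate scatter. Keep recording DLS polydispersity, because a clear increase signals broadening even when the z-average stays put.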